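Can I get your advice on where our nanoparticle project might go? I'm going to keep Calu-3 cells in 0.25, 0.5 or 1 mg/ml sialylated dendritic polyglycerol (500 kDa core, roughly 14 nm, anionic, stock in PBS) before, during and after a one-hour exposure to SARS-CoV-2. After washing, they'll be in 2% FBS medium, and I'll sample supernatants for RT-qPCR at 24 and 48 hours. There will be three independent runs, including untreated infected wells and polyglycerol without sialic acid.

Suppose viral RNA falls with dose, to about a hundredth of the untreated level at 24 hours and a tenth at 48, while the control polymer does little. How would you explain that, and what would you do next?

My first reading is that the particles inhibit infection and that the sialic acid groups are responsible, since the bare polymer does little. Many sialic acids on one scaffold could bind virions and hinder attachment or entry. The smaller gap at 48 hours fits with some virus getting through and spreading while the untreated cultures approach their plateau.

Could the particles simply be killing the cells? For cell loss to explain a hundredfold drop, most of the monolayer would have to be gone or badly injured within a day, which would be obvious under the microscope. That is unlikely with a hydrophilic, anionic polyglycerol at roughly 1–2 μM or less, since membrane damage is mainly a property of cationic or amphiphilic polymers. The same scaffold without sialic acid has little effect, and progressive killing would tend to keep output down, whereas yours is catching up. I'd include a routine viability reading on uninfected wells to report selectivity, but I wouldn't expect it to change the interpretation.

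Next I'd add the particles only before, only during or only after exposure to locate the step they block, and measure cell-bound virus at 4°C. I'd also extend the doses downward for an IC50, measure infectious titres, and use a carboxylated polyglycerol to separate sialic acid recognition from charge. The result you describe supports real, partial antiviral activity, most likely at attachment or entry.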